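A hasty reader, seeing a transporter keep working despite a tenfold excess of inhibitor, would call the inhibitor weak. Yet a greasy compound that approaches through the membrane can perform poorly in short, saturated lipids and well in a more natural mixture. Possibly it has trouble entering the first membrane.

Similarly, geneticists can usually delete a biosynthetic gene if they feed cells its pathway's product. With the wall component diaminopimelate, this works in E. coli but yields no mutants in Vibrio natriegens, perhaps because uptake is poor.

In both cases, the amount supplied may say little about the amount that arrives.

Exercise.

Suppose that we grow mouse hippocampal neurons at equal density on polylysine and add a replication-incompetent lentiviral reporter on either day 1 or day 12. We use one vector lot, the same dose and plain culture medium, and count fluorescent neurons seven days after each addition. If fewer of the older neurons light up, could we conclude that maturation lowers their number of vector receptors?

Solution. The vector corresponds to the inhibitor or nutrient, and the neuron to its destination. Between them lies a hyaluronan-rich matrix that accumulates with age. Poorer access would reduce labelling chiefly in the older group, imitating receptor loss, so the conclusion doesn't follow. Unlike the membranes above, this layer is outside the cell and can be digested.

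In rat cortical cultures, the matrix appears to restrict the vector, and 10–30 U/mL hyaluronidase increases transduction without detectable extra death. For mouse hippocampus, that is a suspicion to test. Give day-12 sister wells 0, 10 or 30 U/mL of fresh enzyme along with vector, and leave the medium unchanged for at least 48 hours. Check death with propidium iodide and Hoechst at three and seven days. At seven days, score the reporter among NeuN-positive cells. If matrix contributes to the age gap, digestion should narrow it.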